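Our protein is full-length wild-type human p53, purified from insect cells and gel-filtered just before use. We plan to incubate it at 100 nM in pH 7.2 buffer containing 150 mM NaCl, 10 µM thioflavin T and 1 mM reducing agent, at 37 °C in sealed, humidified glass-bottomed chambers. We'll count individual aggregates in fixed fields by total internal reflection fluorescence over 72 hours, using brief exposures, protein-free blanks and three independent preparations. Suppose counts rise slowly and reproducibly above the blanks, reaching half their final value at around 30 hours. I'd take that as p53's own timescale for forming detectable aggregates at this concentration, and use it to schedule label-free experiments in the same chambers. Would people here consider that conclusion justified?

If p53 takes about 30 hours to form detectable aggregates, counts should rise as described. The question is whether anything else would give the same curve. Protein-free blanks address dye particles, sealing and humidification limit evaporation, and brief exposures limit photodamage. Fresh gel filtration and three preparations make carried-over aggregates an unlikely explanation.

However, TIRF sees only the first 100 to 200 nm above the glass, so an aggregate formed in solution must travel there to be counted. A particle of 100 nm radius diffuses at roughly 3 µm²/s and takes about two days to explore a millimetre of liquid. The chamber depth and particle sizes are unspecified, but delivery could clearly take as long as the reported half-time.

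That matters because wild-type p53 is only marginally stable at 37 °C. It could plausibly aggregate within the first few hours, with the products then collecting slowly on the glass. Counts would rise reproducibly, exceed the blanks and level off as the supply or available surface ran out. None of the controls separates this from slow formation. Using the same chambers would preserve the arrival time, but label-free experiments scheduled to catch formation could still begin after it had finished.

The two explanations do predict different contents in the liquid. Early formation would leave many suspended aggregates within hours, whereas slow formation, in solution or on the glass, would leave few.

Even proof of slow formation, however, would leave open whether it proceeds at that pace without thioflavin T. The chambers carry over to the label-free experiments, but the dye does not. At 10 µM it outnumbers p53 a hundred to one, and it reports by binding the very material that is assembling. It could therefore change the reaction equally in all three preparations, with no sign in protein-free blanks.

Those facts give neither the direction nor the size of an effect. There is limited experimental evidence, for dilute full-length p53, that 10 µM dye can suppress aggregation, whereas about 1 µM shows individual aggregates with little disturbance. Binding to early assemblies is a plausible but unproven explanation.

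I would not accept 30 hours as p53's own timescale. The schedule should come from matching chambers incubated without dye, each stained briefly with 1 µM thioflavin T at a different age, from the first hour to 72 hours. A pair grown with and without 10 µM dye, brought to the same dye concentration just before counting, would expose any inhibition. Counting an early sample of the liquid on fresh glass would also show whether aggregates form well before they reach the surface.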